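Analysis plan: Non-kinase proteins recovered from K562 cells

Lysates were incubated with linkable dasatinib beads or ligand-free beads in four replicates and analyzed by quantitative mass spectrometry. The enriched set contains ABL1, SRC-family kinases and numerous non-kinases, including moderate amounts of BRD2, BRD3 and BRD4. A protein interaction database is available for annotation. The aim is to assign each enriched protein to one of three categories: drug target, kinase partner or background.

We will classify BRD2, BRD3 and BRD4 as putative direct binders, probably through their bromodomains, without excluding indirect capture. Neither a recovered partner kinase nor the absence of a familiar acetyl-lysine mimic will override this. Kinase inhibitors can occupy bromodomain pockets, and diverse ligands, including VI16743 and more weakly linkable dasatinib, enrich all three, so annotation by interaction database risks undercounting targets. Because the evidence for this ligand is only enrichment, a firm assignment will require displacement by a BET inhibitor and retention when the suspected partner kinase is separately competed off.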